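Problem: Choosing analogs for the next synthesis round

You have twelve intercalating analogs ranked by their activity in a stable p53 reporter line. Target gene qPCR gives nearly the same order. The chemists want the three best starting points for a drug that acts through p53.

Solution: Establish p53 dependence before choosing. Histone eviction can raise both readouts without p53, so your ranking could reward chromatin damage. Retest closely spaced doses in matched wild-type and verified p53-knockout cells. Include etoposide, which leaves nucleosomes intact and should induce the reporter only in wild type. Compare fold induction and absolute increase per cell, and favor analogs whose induction vanishes with knockout. Any remaining induction indicates a p53-independent component. This behavior has not appeared consistently across laboratories, so check each analog before excluding it.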